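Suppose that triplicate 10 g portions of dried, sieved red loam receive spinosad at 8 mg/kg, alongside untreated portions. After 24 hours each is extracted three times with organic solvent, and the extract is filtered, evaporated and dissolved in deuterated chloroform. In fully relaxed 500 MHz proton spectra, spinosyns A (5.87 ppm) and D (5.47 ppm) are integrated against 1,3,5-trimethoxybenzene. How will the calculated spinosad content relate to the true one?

Each portion contains 80 µg of spinosad, or roughly 0.18 mM in 0.6 mL. That is measurable at 500 MHz with enough scans, although D, usually about 15% of the mixture, will be noisy.

Co-extracted soil compounds could add to the integrals, so their positions matter. Most are waxes and fatty material resonating below about 2.5 ppm, while humic substances barely dissolve in chloroform. Unsaturated lipids near 5.35 ppm are the closest likely neighbours, about 60 Hz from D and far from A. Their tail could disturb D, but it would take an error of about two thirds in D to shift the total by 10%. Substantial interference is unlikely in a typically organic-poor red loam, and your untreated portions will show any background in both windows.

Some spinosad will also remain on clay or be lost during filtration and transfer, which a standard added at the end cannot correct. Three extractions after only 24 hours should keep this loss modest.

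I would expect the calculated content to be close to the true value and slightly low, roughly 80 to 95% of it, or about 6.5 to 7.5 mg/kg. A will be more precise than D, and soil signals are unlikely to mask or appreciably inflate the total.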